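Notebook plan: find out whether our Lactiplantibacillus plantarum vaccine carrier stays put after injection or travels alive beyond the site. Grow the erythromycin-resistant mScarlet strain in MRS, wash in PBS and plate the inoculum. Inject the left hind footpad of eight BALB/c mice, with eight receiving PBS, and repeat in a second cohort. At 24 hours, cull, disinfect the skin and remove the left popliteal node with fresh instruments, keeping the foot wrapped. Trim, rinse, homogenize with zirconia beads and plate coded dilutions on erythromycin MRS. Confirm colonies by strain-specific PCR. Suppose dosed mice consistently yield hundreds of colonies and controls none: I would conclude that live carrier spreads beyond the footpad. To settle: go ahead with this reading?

Colonies from the node could mislead if they arrived during dissection. The PBS mice cannot exclude this, because only dosed animals have a heavily loaded foot from which to transfer bacteria. Your handling does address it, though. The node is anatomically separate from the injection site, the foot stays wrapped, the skin is disinfected, and the node is removed with fresh instruments, trimmed and rinsed. Accidental transfer is an unlikely explanation for hundreds of colonies appearing consistently across two cohorts.

Resident lactobacilli are another possibility, since some grow on erythromycin MRS and injection-related inflammation might alter what reaches a node. Strain-specific PCR on the colonies, together with negative controls, makes mistaken identity unlikely. Dead bacteria or transported DNA cannot explain the result either, because the organisms must grow before you identify them.

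Recovery from tissue will not necessarily match recovery from the plated inoculum. Bead damage, chain formation and loss of the resistance marker could all reduce counts. That would matter for an exact percentage of the dose, or for interpreting empty plates, but these losses cannot create live carrier in a node.

The strongest objection is that injection into a tight footpad can push bacteria straight into the lymphatics, so they might reach the popliteal node within minutes without any active invasion. However, you are asking whether the carrier stays put after this injection. Whether it travels by pressure, ordinary drainage or inside phagocytes, it has left the foot and is alive at 24 hours. An early time point would help explain the route, but your conclusion does not depend on it.

I would go ahead with your reading as it stands. Given those results, I would be highly confident that live carrier spreads beyond the footpad to the draining node, while replication there and wider dissemination would remain open questions.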